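A large H built from little Ss can test whether someone favours wholes or details. When people are told which level to report, their scores agree between halves of a session but poorly between sessions, probably because a passing state colours both halves.

Likewise, a brain-scan denoiser that starts randomly can change which processing pipeline looks best on a rerun. Resampling participants from one run misses this. In both cases, the internal check freezes something that matters.

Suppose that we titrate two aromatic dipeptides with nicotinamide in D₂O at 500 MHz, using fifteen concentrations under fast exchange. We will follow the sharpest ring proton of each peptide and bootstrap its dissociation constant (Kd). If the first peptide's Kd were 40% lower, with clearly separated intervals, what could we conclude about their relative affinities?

This check also freezes a choice, so its intervals cannot include that choice's effect.

| Case | Held fixed | Internal check | Wider test |
|---|---|---|---|
| Perception | Session | Split halves | Another day |
| Imaging | Seed | Resampled people | Another seed |
| Titration | Proton | Resampled points | Another proton |

The match is one of logic only, but it gives reason to suspect an overconfident ranking. In weak binding, protons on one molecule can disagree enough to reverse an order. Unlike seeds, they should not count equally, because extreme values often come from small or nearly linear shifts.

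Before naming a winner, fit each resolved, nonexchanging proton alone. Where large, saturating shifts conflict, report each apparent Kd. Otherwise fit a shared Kd per peptide, which favours the larger shifts, and display the per-proton spread. Accept the order only if omitting each proton leaves it intact, and verify an important result outside NMR.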